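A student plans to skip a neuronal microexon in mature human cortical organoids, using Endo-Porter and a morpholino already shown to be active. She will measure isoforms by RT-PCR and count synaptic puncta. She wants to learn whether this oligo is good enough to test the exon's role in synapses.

Question 1. Should weak skipping after two days disqualify it?

No. In day 180 retinal organoids, skipping builds for four weeks. That is known for one target, and she should check for it in cortex.

Question 2. Should she increase the dose, or pulse once and wait?

Neither is dependable. High concentrations risk toxicity, and the later rise might require oligo in the medium.

Question 3. What should she try first?

She should give 10 µM with 6 µM Endo-Porter weekly, monitor toxicity, compare against control morpholino at weeks 1 and 4, and decide at week 4.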